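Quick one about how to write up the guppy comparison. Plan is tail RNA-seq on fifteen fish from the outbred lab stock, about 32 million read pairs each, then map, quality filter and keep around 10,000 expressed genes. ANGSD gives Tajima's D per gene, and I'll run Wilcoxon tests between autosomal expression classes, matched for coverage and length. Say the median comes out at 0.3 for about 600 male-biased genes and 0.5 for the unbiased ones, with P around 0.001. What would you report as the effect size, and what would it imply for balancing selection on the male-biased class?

Fifteen fish provide thirty chromosomes, so each gene's D is noisy, but the comparison pools hundreds of genes. With a rough per-gene standard deviation of 1, the median of 600 has a standard error near 0.05, somewhat more with linkage. Noise is therefore unlikely to obscure a gap of 0.2.

Handling could also alter the variants observed. RNA degradation and library selection skew coverage, reverse transcription and PCR introduce rare errors, and mapping favours reference alleles. Both classes pass through the same libraries, however, and are matched for coverage and length, leaving little reason for a class-specific error this large.

Stock history matters more to the absolute values. A founding bottleneck removes rare alleles and raises D throughout the genome, so positive medians alone do not demonstrate balancing selection.

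The effect size to report is a median difference of −0.2 (0.3 versus 0.5), with a block-bootstrap interval, gene counts and P ≈ 0.001. Male-biased genes show modestly less skew towards intermediate-frequency variants. This gives no sign of elevated balancing selection in that class and is consistent with somewhat weaker balancing selection, although differences in purifying or linked selection could also produce it.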